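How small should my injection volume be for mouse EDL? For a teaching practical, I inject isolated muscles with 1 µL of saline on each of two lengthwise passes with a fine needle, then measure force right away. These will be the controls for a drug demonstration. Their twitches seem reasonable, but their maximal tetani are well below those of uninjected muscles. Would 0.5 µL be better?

Most people would halve the volume first, but test the needle before you do. In rat EDL, two lengthwise 30G passes cost roughly 30% of maximal force even when dry, far beyond what their width suggests, while a modest saline volume adds nothing detectable. That figure may not transfer to mice, so compare untreated, needle-only and saline muscles at 100–200 Hz with equal handling times. If needle-only muscles are as weak as saline ones, try fewer or shorter passes. If saline muscles are clearly weaker, revisit the solution and volume.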